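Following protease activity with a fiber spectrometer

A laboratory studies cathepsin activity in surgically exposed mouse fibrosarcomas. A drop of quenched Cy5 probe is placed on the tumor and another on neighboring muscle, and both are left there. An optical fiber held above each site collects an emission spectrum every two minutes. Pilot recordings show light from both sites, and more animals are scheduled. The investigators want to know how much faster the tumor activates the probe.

Quenching is incomplete, so the fiber collects light from intact probe as well as activated probe. Fitting a single Cy5 spectrum counts most of this glow as activation and makes muscle look too active. Subtracting the first reading removes only a constant, although the intact probe pools, drains and is consumed. Because the two forms can have different spectra, measure each on tissue and fit them separately.

1. Fix the fiber distance and acquisition settings, covering about 630 to 850 nm. Before applying probe, record each animal's tumor, muscle and skin, along with the bare stage.
2. Put probe on skin and record immediately. This is the intact reference. Tumor is unsuitable because it can activate probe within a minute. Compare the result with probe in a tube.
3. Record the tumor at peak activation, around 30 minutes. This is the activated reference, complete with the binding and optical effects of tissue.
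4. Subtract the matching autofluorescence from both references.
5. Hold the library fixed and fit every reading with nonnegative weights: I(λ,t) = a(t)·Activated(λ) + u(t)·Intact(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ).
6. Plot only a(t), minus its pre-probe value. Keep the sampled and treated areas equal between sites, and divide by applied volume if it varies.

Before comparing slopes, confirm that the peak-normalized probe spectra differ by more than replicates do. Skin should register in the intact component, with its activated signal staying low while the tumor's rises. An inhibitor should suppress that rise, an essential check because solvent and concentration can also shift spectra.

Evidence for the shift is narrow, and the gain in accuracy over baseline subtraction is unknown. Fit your readings with and without the intact term to see how much it matters. If the references are indistinguishable or their weights trade erratically, use one dye spectrum with baseline subtraction and an inhibitor control.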